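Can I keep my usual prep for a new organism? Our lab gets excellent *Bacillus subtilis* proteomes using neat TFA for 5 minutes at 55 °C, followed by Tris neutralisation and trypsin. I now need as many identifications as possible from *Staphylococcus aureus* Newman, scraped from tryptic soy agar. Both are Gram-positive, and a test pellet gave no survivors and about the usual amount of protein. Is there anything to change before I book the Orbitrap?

The detail that matters is the switch to *S. aureus*. Although your protocol suits *Bacillus*, here it may leave you with around a third of the peptides you could identify after bead-beating. Your two checks can look perfectly healthy while that happens.

Start by heating 2 OD units in 500 µL of 2% SDS (95 °C, 10 minutes). Disrupt with 0.1 mm silica beads at 6.5 m/s in three 45-second bursts, separated by 90-second pauses. Spin at 10,000 × g for 5 minutes, then take 20 µg of supernatant protein through SP3 cleanup, reduction, alkylation and trypsin digestion. Unheated, buffered 8 M urea also works, because the beating matters much more than the buffer. Recheck inactivation with the new procedure.

How much the penalty varies between strains is not well established. If you would like to keep TFA, prepare one Newman culture both ways in triplicate. Use matching peptide loads and instrument settings, with match-between-runs off. Keep the acid only if fully cleaved peptide counts, protein coverage and precision hold up.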